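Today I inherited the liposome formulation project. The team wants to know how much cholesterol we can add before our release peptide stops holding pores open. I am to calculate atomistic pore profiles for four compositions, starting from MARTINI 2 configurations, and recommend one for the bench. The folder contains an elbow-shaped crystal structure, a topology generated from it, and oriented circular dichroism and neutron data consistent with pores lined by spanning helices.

First I must regenerate that topology with all residues helical, because the membrane data describe the pore-bound peptide. An elbow coded as a turn loses its helical dihedral restraints, so chains can enter as hairpins that need microseconds to open. My 50 ns atomistic windows would inherit them. That could add tens of kJ/mol and erase a metastable minimum, making me reject a workable cholesterol level. I cannot expect the error to cancel between compositions, and a steady profile would not expose it.

With the new topology, I will pull the nucleation coordinate to 0.7 and wait 5 µs for peptides to line the defect, which matters especially in cholesterol-rich bilayers. Then I will finish opening the pore and equilibrate each window for 500 ns. I will tally hairpins and spanning chains before and after backmapping.

Support for this choice is narrow, and labs disagree. Before recommending anything, I will rerun the deciding composition with the elbow retained and show both answers, remembering that the lower one is not automatically right.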